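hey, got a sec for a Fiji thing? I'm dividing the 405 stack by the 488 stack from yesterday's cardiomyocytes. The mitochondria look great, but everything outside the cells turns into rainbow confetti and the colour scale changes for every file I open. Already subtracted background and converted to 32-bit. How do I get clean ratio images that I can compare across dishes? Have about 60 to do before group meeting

The confetti is noise divided by nearly zero, and the colours change because Fiji autoscales each image. Mask the background to NaN and fix the display range.

- Apply the same Gaussian blur, about sigma 1, to both channels.
- Duplicate the 488 stack, threshold the mitochondria with Dark background ticked, and click Apply, choosing to set background pixels to NaN for all slices. If 488 gets very dim with treatment, build the mask from the summed channels instead.
- Divide 405 by that masked stack in Image Calculator with 32-bit result ticked. The NaNs carry through and are ignored in measurements.
- Choose one LUT and enter the same limits for every file under Brightness/Contrast, Set. Pick them from your lowest and highest conditions.

For all 60, record one run with the Macro Recorder and wrap it in a folder loop that opens each channel pair, using setMinAndMax(low, high) before saving. Test on three files, including your dimmest, and keep the same threshold rule throughout.

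Save 32-bit TIFFs for measuring and RGB copies with a calibration bar for slides. Exclude saturated pixels, and only compare dishes directly if laser powers and detector settings matched. If time runs short, process one representative dish per condition for the meeting.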